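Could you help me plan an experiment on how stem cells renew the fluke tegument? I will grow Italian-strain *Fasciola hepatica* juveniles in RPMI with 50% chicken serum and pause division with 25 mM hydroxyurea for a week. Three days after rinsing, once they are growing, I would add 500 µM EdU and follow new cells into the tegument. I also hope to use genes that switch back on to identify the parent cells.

Establish that division has restarted before you begin tracing. Under your conditions, worms are about a fifth larger three days after washout, but labelled nuclei are still rare. An unlabelled tegument could then simply mean that there were hardly any labelled parents.

1. At the end of treatment, and after three and seven drug-free days, pulse with EdU for 24 hours and measure the presumed stem cell markers *nanos* and *ago-2*. Include untreated worms of the same age. Waiting longer may or may not bring recovery.
2. Require parent-cell genes to switch back on only if labelling and markers both do. If both stay low, try a smaller dose and recheck, since a reversible dose has yet to be defined.
3. Meanwhile, find candidates by comparing worms with and without serum, and confirm them in situ against a 24-hour pulse. Longer labelling can also mark differentiated offspring.

For tegument renewal itself, pulse untreated worms and follow the label through an EdU-free chase. Make that your main experiment.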